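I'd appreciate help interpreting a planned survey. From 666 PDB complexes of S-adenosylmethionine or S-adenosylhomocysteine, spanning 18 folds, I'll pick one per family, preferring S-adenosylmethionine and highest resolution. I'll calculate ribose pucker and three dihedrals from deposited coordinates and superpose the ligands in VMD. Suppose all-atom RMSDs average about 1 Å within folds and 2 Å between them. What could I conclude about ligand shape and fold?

A misleading result could originate before any superposition, because deposited coordinates look equally definite whether the electron density was clear or poor. To create this pattern, however, modelling errors would need to be of ångström size and consistent within folds. These cofactors usually sit in well-defined pockets, and choosing the highest-resolution structures should keep typical errors to roughly a few tenths of an ångström. Occasional disordered ligands would mostly inflate the within-fold spread and weaken the contrast. Ribose pucker is more vulnerable, since refinement restraints can determine it at modest resolution, but that is unlikely to explain the whole-ligand difference.

Sampling could also mislead if the within-fold comparisons involved near-identical proteins. Taking one structure per family removes most of that redundancy. The many Rossmann-type families may still dominate the pooled average, and folds with one family provide no within-fold comparison, so the values for individual folds will show how widely the pattern holds. This limits its reach without removing it.

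The supported conclusion is that bound ligand shape is associated with fold: families sharing a fold tend to bind similar conformations, while different folds tend to bind more distinct ones. The dihedrals and pucker should show whether the differences lie in the methionine arm, the adenine orientation or the ribose. The averages do not imply that all 18 folds have unique conformations, or separate geometric constraint from common ancestry, but the association can reasonably be taken as real.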